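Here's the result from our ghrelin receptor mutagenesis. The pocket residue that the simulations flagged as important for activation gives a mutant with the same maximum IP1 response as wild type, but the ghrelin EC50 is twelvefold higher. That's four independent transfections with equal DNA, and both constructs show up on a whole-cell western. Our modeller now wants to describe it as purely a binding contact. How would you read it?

I wouldn't call it purely a binding contact yet. The mutation reduces ghrelin potency, but EC50 depends on affinity, efficacy and receptor number. With receptor reserve, a mutant that activates poorly can still reach the wild-type maximum by occupying more receptors.

There are three plausible explanations, and they can coexist:

1. Ghrelin binds less tightly. This is reasonable for a pocket residue, although affinity can also fall because the mutation favours the inactive state, without any direct contact being lost.

2. Activation is impaired and reserve hides it. This would fit the original simulations and your data equally well.

3. Less receptor reaches the surface. Equal DNA and a whole-cell western don't exclude this, because the blot includes intracellular protein. It would take a large loss to explain the entire shift.

First, look at basal IP1 in your existing data, before normalisation and against mock-transfected cells if you included them. The ghrelin receptor has high constitutive activity, so reduced basal signalling at matched surface expression points to an activation role independent of ghrelin binding. Check too that the maxima match in IP1 concentrations, within the standard curve's range.

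Next, titrate both constructs over roughly a thirtyfold DNA range, keeping total DNA constant with empty vector. Measure surface receptor by ELISA or flow cytometry on unpermeabilised cells alongside full ghrelin curves. Once reserve is gone, a lower mutant maximum at matched surface expression indicates reduced efficacy. If matching expression removes the shift, receptor number was the cause.

Then measure affinity, ideally by ghrelin competition against a labelled antagonist, establishing the tracer's Kd at each construct. A roughly twelvefold affinity loss with preserved basal activity and efficacy would support your modeller. If binding isn't practical, normal responses to a chemically unrelated agonist would suggest that activation is intact.

For now, I'd write: "The mutation reduced ghrelin potency twelvefold without changing the maximal IP1 response, consistent with a role in binding, activation or both."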